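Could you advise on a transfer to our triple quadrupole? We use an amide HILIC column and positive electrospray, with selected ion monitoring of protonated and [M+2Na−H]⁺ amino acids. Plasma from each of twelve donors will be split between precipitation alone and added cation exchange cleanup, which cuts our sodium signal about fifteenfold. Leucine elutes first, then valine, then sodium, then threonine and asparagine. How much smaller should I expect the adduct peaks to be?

Your threonine and asparagine adducts may well get bigger. Scaling them down with sodium ignores suppression, which happens in the source and therefore affects a quadrupole too. For each donor, think in desalted-to-precipitated ratios:

Area ratio = recovery ratio × ionization efficiency ratio × adduct fraction ratio.

Behind the sodium apex, efficiency can recover by more than the adduct fraction falls, because enough sodium remains to form adducts.

1. Add a channel at m/z 226.95 and map the whole sodium band, including its tail.
2. Predict increases for threonine and asparagine, a decrease for leucine, and possibly no change for valine.
3. Calculate each donor's absolute area ratios, keeping protonated ions and adducts separate.
4. Infuse labelled amino acids after the column while injecting both extracts and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 for each ion. Less negative values after cleanup, at the analyte's retention time, indicate relieved suppression.

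The evidence is limited and the mechanism unproven, so let your pairs establish the size of each change.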